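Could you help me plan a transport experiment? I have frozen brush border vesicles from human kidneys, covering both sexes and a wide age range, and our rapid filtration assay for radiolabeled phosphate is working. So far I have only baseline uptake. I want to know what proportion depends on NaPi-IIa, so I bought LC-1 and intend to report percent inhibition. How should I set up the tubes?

The most important change is to add the selective NaPi-IIa inhibitor BAY-767. LC-1 was published against NaPi-IIa, but it inhibits the whole SLC34 family, including NaPi-IIb and NaPi-IIc. With human material, your proposed readout would overshoot by around 20–40 percentage points.

1. Titrate each compound in your own vesicles from 1 nM to 100 µM. Expect the strongest inhibition with 100 µM in the uptake solution, which is also the solubility limit for both.
2. Divide every donor's preparation among vehicle, BAY-767 and LC-1. Give each treatment three NaCl tubes and three KCl tubes, all containing 1% DMSO.
3. Measure uptake for ten seconds at 25°C and pH 7.4, confirming that this lies in the linear phase.
4. Subtract each treatment's KCl mean from its NaCl mean to obtain V for vehicle, S for BAY-767 and P for LC-1.
5. Report NaPi-IIa as 100 × (V − S)/V, NaPi-IIb/c as 100 × (S − P)/V, and non-SLC34 uptake as 100 × P/V. Calculate these per donor, and summarize by age group and sex.
6. Verify that V ≥ S ≥ P within error. Both compounds should leave phosphate uptake in KCl and sodium-dependent leucine uptake unchanged.

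Look closely at whether your titration curves level off. Unfinished block by BAY-767 makes NaPi-IIa look too small and NaPi-IIb/c too large, while cross-inhibition does the opposite. Unfinished block by LC-1 exaggerates the remainder. The evidence for selectivity comes from expression systems, including an engineered NaPi-IIc, and any replacement compound needs testing against all three family members at the concentration you will use.

When you write this up, keep NaPi-IIb and NaPi-IIc together, and avoid calling the remainder PiT-1 or PiT-2, because these inhibitors cannot make those assignments. Present the percentages as vesicle uptake, since they do not measure reabsorption in a living person.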